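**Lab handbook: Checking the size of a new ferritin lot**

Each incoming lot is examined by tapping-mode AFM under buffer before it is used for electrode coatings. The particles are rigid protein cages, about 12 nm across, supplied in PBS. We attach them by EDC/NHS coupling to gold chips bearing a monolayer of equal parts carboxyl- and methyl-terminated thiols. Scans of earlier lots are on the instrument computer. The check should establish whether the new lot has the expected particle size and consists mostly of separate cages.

This chip needs caution when the sample is bounded by a soft membrane. Exosomes can flatten on it and come out at about half their diameter even after volume correction, possibly through rupture or selective capture. Such samples are better started on mica treated with poly-L-lysine and glutaraldehyde. Ferritin is a rigid protein shell with no membrane to spread or burst, so its height should depend little on that choice. Use the usual gold chips.

1. Scan a bare chip under buffer. Its roughness must be well below the particle height, or gold grains could be counted as cages.
2. Activate the monolayer with freshly prepared EDC/NHS and rinse briefly. Move on promptly, because the activated esters hydrolyze in water.
3. Dilute the ferritin in PBS, cover the chip, and leave it for about 30 minutes in a humid chamber. Avoid Tris and glycine, whose amines compete with the protein for attachment.
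4. Rinse thoroughly with PBS and keep the chip wet. This removes loose particles that would catch on the tip and prevents drying artifacts.
5. Image with a soft cantilever at the lowest force that tracks reliably, since excessive force can compress or dislodge even a sturdy protein.
6. Level the images with the particles masked, then measure about 100 isolated cages from the local background to their tops. That number shows the spread as well as the typical value.
7. Report height as the size. The cages are comparable in size to the tip, so their widths are strongly broadened, and the simple correction for particles much taller than the tip radius does not apply.
8. Count features of normal height but unusually large width separately, because they are probably clusters.
9. Compare the heights and cluster fraction with earlier lots, and release the lot if they agree within the usual variation.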